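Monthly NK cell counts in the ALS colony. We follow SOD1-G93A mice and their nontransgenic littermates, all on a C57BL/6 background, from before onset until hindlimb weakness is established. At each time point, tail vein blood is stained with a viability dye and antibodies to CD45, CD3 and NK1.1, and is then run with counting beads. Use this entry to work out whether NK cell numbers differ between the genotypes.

1. Check the tissue. In symptomatic spinal cord, microglia and macrophages can carry NK1.1 and inflate NK counts. Reports vary, so check any cord samples with lineage markers. These samples are blood, which lacks microglia and tissue macrophages, so the standard gate applies.
2. Select live, single CD45+ lymphocytes, because dead cells and doublets distort counts.
3. Gate CD3−NK1.1+ events, which leaves out T and NKT cells.
4. Convert to cells per microliter using the beads, since percentages shift with other populations. Compare genotypes at each age and report these as NK cells.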